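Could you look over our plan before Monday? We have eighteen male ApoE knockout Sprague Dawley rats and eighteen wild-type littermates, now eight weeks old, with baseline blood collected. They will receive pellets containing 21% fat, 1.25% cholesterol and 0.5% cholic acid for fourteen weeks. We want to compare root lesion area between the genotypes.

Please change Monday's feed. That Paigen formula could kill all eighteen knockouts within two weeks, with little warning and probably through pulmonary edema, even though their littermates should tolerate it for months.

Stay on chow if mild lesions will do. Otherwise, put a few knockouts on a lower-fat or cholate-free diet for at least four weeks before committing the rest. Inspect them twice daily, euthanize for labored breathing, and stop if lipids keep climbing steeply. Findings differ among labs, so let that pilot check survival in your rats.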